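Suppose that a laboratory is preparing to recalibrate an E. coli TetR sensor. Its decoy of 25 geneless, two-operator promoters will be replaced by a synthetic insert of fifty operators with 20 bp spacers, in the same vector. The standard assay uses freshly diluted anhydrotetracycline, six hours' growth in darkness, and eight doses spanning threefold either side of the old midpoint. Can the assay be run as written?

Anhydrotetracycline is sensitive to light, but fresh dilutions and dark incubation deal with that concern.

Consider instead why this dose range is expected to fit: the tally of binding sites is unchanged, although their context is new. Equal tallies ensure equal binding only if each site is equally available, and a site relieved of other duties may hold its partner more of the time.

The old operators sit where polymerase can initiate even without a gene, which may impede TetR, though the mechanism remains uncertain. With the new insert, the sensor could be largely on at the lowest dose. The assay would catch only the top of the curve, and a working sensor might be discarded as unresponsive.

Fifty bare operators are a stronger TetR decoy than fifty inside promoters. They lower the midpoint, increase leak and reduce fold induction, by amounts that must be measured. Add a zero-inducer well and extend the dilutions downward, by a hundredfold as a first try. Run the old decoy and empty vector alongside, and report no midpoint for a nearly flat curve. If the original response is required, test shorter bare arrays until one matches it.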